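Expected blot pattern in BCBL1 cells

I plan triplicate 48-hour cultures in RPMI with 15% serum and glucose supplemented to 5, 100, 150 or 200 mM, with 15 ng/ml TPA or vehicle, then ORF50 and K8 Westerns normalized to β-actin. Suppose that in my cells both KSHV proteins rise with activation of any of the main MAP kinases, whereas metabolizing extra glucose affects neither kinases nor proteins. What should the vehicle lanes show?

If metabolizing extra glucose does nothing, you might expect equally faint ORF50 and K8 bands in every vehicle lane. However, glucose is also an osmolyte. Your higher doses add roughly 95, 145 and 195 mOsm to a medium of about 290, and hypertonicity of that size activates p38 and often JNK without any need for metabolism. In your cells, that is enough to raise both proteins. Osmotically matched mannitol cultures should reproduce the effect, so include them, and check viability, since toxicity could blunt the response at 200 mM.

Expect ORF50 and K8 to rise above the 5 mM baseline even without TPA, broadly with dose, because of osmotic stress.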